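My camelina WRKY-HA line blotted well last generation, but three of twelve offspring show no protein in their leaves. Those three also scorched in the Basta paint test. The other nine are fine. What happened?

Those three are almost certainly null segregants that didn't inherit the transgene. If the parent was hemizygous at a single locus, selfing should leave a quarter of the offspring without the T-DNA, so they lack both WRKY-HA and Basta resistance. Three of twelve fits that nicely, and nothing is wrong with your line.

If you want confirmation, run a transgene PCR on the three, with a positive sibling and an endogenous gene as controls. No transgene band settles it. Silencing of both genes is much less likely, and only worth considering if the T-DNA turns out to be there.

Of the nine positives, about three should be homozygous. Bag them all, harvest each separately, and test 20 to 30 seedlings per plant with Basta, alongside wild type. Families that are entirely resistant came from homozygous parents, while the rest will again give about a quarter sensitive seedlings. Blot a few plants from the homozygous families before bulking seed, since expression can change with the doubled dose.

Save seed from the three nulls too, as they make well-matched negative controls for phenotyping, blots and ChIP.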